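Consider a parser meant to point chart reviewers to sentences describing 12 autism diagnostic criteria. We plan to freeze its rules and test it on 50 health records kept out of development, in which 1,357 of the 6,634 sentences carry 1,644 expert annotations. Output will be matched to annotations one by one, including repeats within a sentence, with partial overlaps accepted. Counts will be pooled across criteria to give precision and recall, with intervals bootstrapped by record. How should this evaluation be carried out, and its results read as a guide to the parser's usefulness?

A relevant passage must survive sentence splitting, trigger a rule, receive the right criterion label and be paired with an expert annotation. At the pairing step, useful output can lose credit: a sentence containing the same criterion twice scores one hit and one miss if flagged once, although the reviewer has reached the right place.

The counts limit this loss. There are 1,644 annotations in 1,357 sentences, so only 287, about 17%, are additional to the first in their sentence. Even if all were repeats and the parser never found more than one per sentence, sentence recall would be only 1.21 times annotation recall, turning 50% into about 61%. The actual gap should be smaller, because some extra annotations concern different criteria and rules can fire more than once. Repeats are therefore unlikely to make a useful parser look poor.

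Accepting partial overlaps suits the purpose, since reviewers read the whole sentence. Pooling does weight common criteria most heavily, so a rare criterion could be missed with little effect on the total. That limits claims about individual criteria without distorting the overall figure.

The evaluation can proceed as planned. Run the frozen parser on all 6,634 sentences, match one to one with the same criterion required, count unmatched outputs as false positives and unmatched annotations as misses, and bootstrap the 50 records, showing per-criterion counts alongside. Precision then indicates how often a pointer is right, and recall is a fair, probably slightly conservative guide to how much relevant text reviewers will be shown in similar records.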